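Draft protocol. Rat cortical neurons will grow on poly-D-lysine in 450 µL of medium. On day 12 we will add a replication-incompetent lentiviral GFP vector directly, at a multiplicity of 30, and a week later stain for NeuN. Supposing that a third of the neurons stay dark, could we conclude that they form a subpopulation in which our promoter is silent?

Comments. That inference assumes that something applied from outside reaches every cell. When targets have had time to surround themselves with dense material, those never reached look just like those unable to respond. Zebrafish embryos reportedly respond weakly to water-dissolved dorsomorphin, a signalling inhibitor, while inside their egg envelope, probably because it hinders entry.

By day 12 your neurons have a covering too, a hyaluronan-rich matrix that appears to obstruct the vector. Vector alone leaves transducible neurons unlabelled, so you would overestimate promoter silence. Hyaluronidase recovers many of them without detectable extra death, although even the remainder need not be silent. Amend the draft as follows.

1. Dissolve bovine testicular hyaluronidase that day at 90 U/mL in complete medium.
2. Leave 300 µL per well, less the vector volume. Add 150 µL of warm stock, giving 30 U/mL, then vector.
3. Leave both on for at least 48 hours.
4. After seven days, compare the labelled fraction of NeuN-positive cells with enzyme-free sister wells.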